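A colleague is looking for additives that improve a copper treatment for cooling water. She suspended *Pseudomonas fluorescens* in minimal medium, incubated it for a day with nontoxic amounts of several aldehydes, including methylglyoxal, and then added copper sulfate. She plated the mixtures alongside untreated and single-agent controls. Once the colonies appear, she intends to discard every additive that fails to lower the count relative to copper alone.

Test each aldehyde added together with copper, beside a repeat of the pretreatment, before discarding anything. The present screen assumes that a head start can only help, but timing can turn a sensitizer into a protectant. In cultured *M. tuberculosis*, methylglyoxal protects when given first and sensitizes when given with copper. Simply switching the whole screen is also risky, because para-hydroxybenzaldehyde sensitizes that organism after a 24-hour lead and appears protective when added simultaneously.

She should keep all three controls for each schedule and match their time in minimal medium. Several copper doses, plated from undiluted to about 10⁻⁶, will help keep both outcomes countable. The score for each dose and schedule is I = log10(combination / aldehyde only) − log10(copper only / untreated), which is negative for sensitization and positive for protection. Empty plates supply only bounds.

The evidence covers just two aldehydes in another species, with no numbers for protection, so it cannot predict her results. An additive should leave her shortlist only after both schedules fail in independent repeats.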